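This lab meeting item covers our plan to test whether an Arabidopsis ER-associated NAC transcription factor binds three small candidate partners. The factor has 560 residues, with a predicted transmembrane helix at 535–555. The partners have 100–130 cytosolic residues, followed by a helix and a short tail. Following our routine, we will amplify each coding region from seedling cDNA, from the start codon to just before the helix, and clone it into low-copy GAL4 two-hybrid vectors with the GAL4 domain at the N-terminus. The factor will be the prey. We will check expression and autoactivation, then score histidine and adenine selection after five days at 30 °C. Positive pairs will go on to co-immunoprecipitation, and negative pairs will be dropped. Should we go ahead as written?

What could make this routine mislead us? I would first ask whether the NAC factor will activate the reporters by itself. It probably has an activation domain, but as prey it is not tethered to the GAL4 promoters, and we are checking autoactivation anyway.

Could the fusions be stranded on a membrane or poorly made? Removing the helices should allow nuclear entry, and the expression check will catch missing protein. Could low-copy vectors and adenine selection miss weak binding? They could, although scoring histidine separately helps.

Does removing the helices discard anything besides an anchor? This is the concern I cannot dismiss. All four proteins appear to be tail-anchored, so they could meet in the same membrane, and transmembrane helices can bind one another specifically. Every pair we test will lack both helices and both tails. If contact occurs there, or if weak cytosolic binding needs the membrane to concentrate and orient the proteins, a real pair will score negative.

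Would our controls reveal that? No, because the fragments could be well expressed, free of autoactivation and still lack the binding surface. Co-immunoprecipitation would not rescue them either, since only positives reach it. Nothing we know places the interface in the cytosolic regions.

Could we simply restore the helices in these vectors? That would risk holding the fusions at the ER, away from the reporters, making negatives equally hard to read. With only three candidates, testing the intact proteins in our planned follow-up is a modest addition.

So should we go ahead as written? I would run the two-hybrid assay but change the rule for dropping candidates. All three pairs should go to co-immunoprecipitation as full-length, N-terminally tagged proteins in plant cells, using mild detergent. I would include an unrelated ER tail-anchored protein as a control for recovery through shared membrane or micelles.

I expect the yeast assay to detect reasonably strong binding between the cytosolic regions. I cannot say whether any pair actually depends on its helices, but I am confident that a negative with these fragments would not justify dropping it.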